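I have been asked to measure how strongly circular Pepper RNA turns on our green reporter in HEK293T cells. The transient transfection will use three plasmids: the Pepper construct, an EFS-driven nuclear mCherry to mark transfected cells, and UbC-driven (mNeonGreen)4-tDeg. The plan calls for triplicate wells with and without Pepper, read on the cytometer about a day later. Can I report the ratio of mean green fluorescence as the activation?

Seeing EFS and tDeg in the same plan makes me stop for a moment. When EFS drives this reporter in transiently transfected HEK293T cells, the cells are bright even without Pepper, and activation is only about twofold. Synthesis might outrun degradation, or a fixed surviving fraction might become visible while limited Pepper caps the signal.

Both explanations require high expression of the degron-tagged protein itself, so what matters is which gene sits behind which promoter. Here EFS drives only mCherry, which has no degron and is supposed to be bright in every transfected cell. The tDeg reporter is driven by UbC. In these cells, at this time point, that gives a nearly dark background and roughly tenfold activation with circular Pepper.

The plasmids are therefore right as they stand, and the ratio means what we want it to mean. I will transfect the triplicates as planned, change the medium after 5 h, and harvest 24 h later. Then I will read the FITC channel and report mean fluorescence with Pepper divided by mean fluorescence without it.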